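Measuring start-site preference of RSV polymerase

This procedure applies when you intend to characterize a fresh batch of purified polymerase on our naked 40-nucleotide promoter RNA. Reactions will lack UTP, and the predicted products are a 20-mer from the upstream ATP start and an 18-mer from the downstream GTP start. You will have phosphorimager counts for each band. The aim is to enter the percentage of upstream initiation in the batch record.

Establish the 20-mer's 5′ end before entering a percentage. Downstream RNA can account for some or all of a band of upstream length. This is established for this polymerase on one template, in reactions where fidelity may be unusually low. The upstream start itself is real in infected cells.

1. Assemble 50 µl containing enzyme, 2 µM template, 1 mM each of ATP and CTP, 50 µM cold GTP and about 10 µCi of γ-32P GTP. This labels chains begun downstream. Leave out UTP, and avoid phosphatase, which removes the label.

2. Run a body-labeled reaction under identical conditions, because reduced GTP could alter start preference.

3. Include a complete reaction to recognize premature termination, and inactive enzyme to expose labeling unrelated to synthesis.

4. Use the two bands' body-label ratio to choose an exposure that would show γ label in the 20-mer. An underexposed blank tells you nothing.

5. If the 20-mer is labeled, multiply the 20-mer/18-mer γ ratio by the 18-mer's body signal, then by the long/short ratio of labeled residues in the downstream products. Subtract this from the 20-mer's body signal. The remainder is a first estimate of upstream signal, of unestablished accuracy.

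6. Investigate the cause if useful. Still longer products suggest that polymerase passes the first UTP position and halts at the next. Whether trace UTP or misincorporation would allow this is unsettled, and slippage on a single-base run remains possible. Repeat the γ reaction with and without enough 3′-deoxy-UTP to lengthen most 18-mers by one residue, counting each band with its lengthened form. A sharply reduced long/short ratio supports read-through, so suspect bands wherever stop spacing equals start spacing. An unchanged ratio with both bands lengthened supports slippage, so check ends regardless of spacing. The 20-mer needs its end checked either way.

7. Record the 20-mer as upstream if it lacks γ label at an adequate exposure. Otherwise, record the apparent percentage as an upper bound.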